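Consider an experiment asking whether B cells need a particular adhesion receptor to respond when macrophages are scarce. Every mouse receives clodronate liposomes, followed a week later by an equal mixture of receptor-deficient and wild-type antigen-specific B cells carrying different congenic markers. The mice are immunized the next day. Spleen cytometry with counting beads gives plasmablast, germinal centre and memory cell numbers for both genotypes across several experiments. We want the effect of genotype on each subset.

Start with how a count arises. The cytometer samples cells and beads together, so the number per spleen is N = subset events ÷ bead events × beads added ÷ fraction of spleen stained.

That number can also be written N = B × f, where B is the total B cell pool and f is the subset's frequency within it. For any two populations being compared, it follows that:

N₁ ÷ N₂ = (B₁ ÷ B₂) × (f₁ ÷ f₂).

The first factor causes trouble when clodronate-treated mice are compared with controls. The drug can greatly reduce B, even after a wait of more than a week. If donors follow the pool, all their subsets then appear poorly primed. One would isolate the second factor by dividing each subset by total B cells in its own spleen, and report the change in B separately.

Here, though, both genotypes occupy the same spleen. B₁ equals B₂, so the first factor is exactly one, whatever clodronate did. The count ratio already equals the frequency ratio, and the ordinary paired comparison of counts is correct.

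To carry it out, gate B cells broadly enough to keep CD138-positive plasmablasts with reduced CD19, and separate the donors by congenic marker. Calculate N for each subset and genotype. Within each mouse, take log(deficient count ÷ wild-type count), and test whether it differs from zero, allowing for experiment as a block. Plot one ratio per mouse. Finally, express each subset as a percentage of its own genotype's donor cells, to distinguish a selective defect from a uniform shortage of that genotype.

If a later design compares these mice with animals given control liposomes, the first factor may no longer cancel. Reports of pool shrinkage are limited and inconsistent, so measure B in both groups before choosing a readout.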